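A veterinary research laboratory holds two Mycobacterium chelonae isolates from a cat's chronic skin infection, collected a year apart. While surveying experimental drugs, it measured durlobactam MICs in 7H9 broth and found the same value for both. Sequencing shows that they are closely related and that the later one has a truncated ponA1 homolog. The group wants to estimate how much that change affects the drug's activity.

Start from what produces an MIC: a strain grows or fails to grow under particular conditions. For each format, we can write:

observed log2(later MIC / earlier MIC) = genetic effect in that format + assay error.

Replication shrinks the error, usually about one dilution, but cannot enlarge the genetic effect. In the related M. abscessus, losing PonA1 shifts durlobactam MICs by zero or one doubling in broth and by more than four on agar. Equal broth values therefore cannot establish a neutral mutation, and the ratio must also be measured by agar dilution.

Spot 15 µL of each culture at OD600 0.05 onto 7H10 containing twofold steps from 1 to at least 128 mg/L. Include drug-free wells and a susceptible reference. Read the lowest concentration preventing visible growth at about five days, validating timing and temperature for M. chelonae, which prefers about 30 °C. A ratio of at least four, independently repeated, indicates reduced susceptibility.

The evidence comes from one M. abscessus background, so run both formats to learn whether this species behaves similarly.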